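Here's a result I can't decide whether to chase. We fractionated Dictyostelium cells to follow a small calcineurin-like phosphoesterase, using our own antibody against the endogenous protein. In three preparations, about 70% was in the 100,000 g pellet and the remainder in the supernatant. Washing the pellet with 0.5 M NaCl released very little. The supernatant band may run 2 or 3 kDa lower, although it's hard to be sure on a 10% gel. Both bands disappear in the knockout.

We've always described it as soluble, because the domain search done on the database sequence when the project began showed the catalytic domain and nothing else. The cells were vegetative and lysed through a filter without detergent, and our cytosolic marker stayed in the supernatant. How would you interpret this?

I'd chase it. You probably have a membrane-anchored protein, since the pelleting is reproducible, specific and salt resistant. A domain search can miss an anchor, and the old gene model may have lacked a terminal exon. If the search used online InterProScan around 2013, it may also have silently omitted helix predictions for a sequence identical to a UniProt entry. First check the current dictyBase model against RNA-seq, then run DeepTMHMM, SignalP and lipid anchor predictions directly.

Next, split one pellet three ways:

- Extract with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice. Anchored proteins generally stay, while peripheral or lumenal ones, your main alternatives, are released.
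- Extract with 1% Triton X-100. Release supports membrane association. Resistance suggests cytoskeleton, aggregates or detergent-resistant membranes, and only the last will float in a density gradient.
- Digest with proteinase K, with and without Triton. Protection that disappears with detergent puts the epitope inside a vesicle.

The smaller band could be the same protein clipped from its anchor, as 2 to 3 kDa is about one transmembrane helix. Dictyostelium is rich in proteases, so suspect cleavage after lysis first. Repeat with fresh inhibitors, including E-64, and run the fractions on a 12 to 15% gel beside cells lysed directly in boiling SDS. If the lower band appears there too, consider real processing or a second isoform.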